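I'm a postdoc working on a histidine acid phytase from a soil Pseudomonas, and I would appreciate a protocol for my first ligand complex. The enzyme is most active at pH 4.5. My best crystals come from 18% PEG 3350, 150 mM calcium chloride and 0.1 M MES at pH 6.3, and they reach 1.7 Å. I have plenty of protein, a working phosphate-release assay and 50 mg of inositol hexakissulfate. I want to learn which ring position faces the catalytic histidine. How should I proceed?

Start with your assay, because the soaking pH may decide whether you see anything. Simply supplementing the MES drops is risky. This kind of inhibitor can slip from micromolar to millimolar potency over a few pH units, even where the substrate binds. A plausible explanation is that its sulfates remain ionized and repel active-site carboxylates until those become protonated.

1. Collect IC50 curves at pH 6.3, 5.5, 4.5, 3.5 and 3.0, all at the same phytate concentration. Include the lowest values, since the best pH for catalysis need not be the best for inhibition.

2. Obtain Km at each pH and calculate Ki = IC50/(1 + [S]/Km) for competitive inhibition. With inhibitor at [L], regard [L]/([L] + Ki) as an optimistic occupancy, because salts and the lattice may reduce it. Tight binding under growth conditions would make a shift unnecessary.

3. Otherwise, leave crystallization alone and mix a separate, heavily buffered soak at the most inhibitory pH the crystals withstand. For pH 3.0, try 0.6 M glycine with 20% PEG 3350 and 20% glycerol. Leave out calcium, which may interfere independently of pH.

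4. Include inhibitor close to its solubility limit, starting at 9 mM from a 30 mM stock warmed to 42 °C. Soak at 16 °C for 10–25 minutes.

5. Freeze from an otherwise identical solution containing 22% PEG and 30% glycerol. Retaining the pH, buffer and inhibitor protects the occupancy you have gained. Should resolution drop, use briefer exposure or several smaller pH changes.

6. Calculate an omit map and look for the ring and all its substituents. Use the axial sulfate to number the positions. One tetrahedral blob by the histidine is probably free sulfate or phosphate. If the ligand is absent, reconsider pH before extending the soak or cocrystallizing.

These amounts have not been widely validated, so adjust them to your curves. A milder pH may be enough.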